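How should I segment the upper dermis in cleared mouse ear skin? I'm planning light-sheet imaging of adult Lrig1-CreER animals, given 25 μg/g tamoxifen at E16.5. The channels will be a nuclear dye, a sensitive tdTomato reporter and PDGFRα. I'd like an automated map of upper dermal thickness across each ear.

Best answer: Whatever signal draws your boundary has to belong to that layer alone. Identifiers that distinguish the groups first examined often turn out to be shared with others, which then swell the measurement. Standard seven-gene typing, for example, can fail to separate an administered Staphylococcus strain from a mouse's own, so residents get counted as successful colonisers.

If you wrap a surface around the red signal, any labelled deep cells will be your residents. They will drag the boundary down and make the layer too thick.

I can't vouch for ear, but in back skin this driver goes beyond upper dermis when efficiently induced at E16.5, as yours may well be. Reticular fibroblasts, numerous dermal sheath cells and the odd Sca1+ cell in the fat all light up. Sparse induction mostly gives dermal papilla and arrector pili.

So section ears from one pilot litter, alongside uninduced controls. Mark the layers by tissue structure, and measure the proportion of PDGFRα+ cells that are red at each depth, scoring sheaths separately. Train the segmentation on those anatomical boundaries, and overlay tdTomato only afterwards.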